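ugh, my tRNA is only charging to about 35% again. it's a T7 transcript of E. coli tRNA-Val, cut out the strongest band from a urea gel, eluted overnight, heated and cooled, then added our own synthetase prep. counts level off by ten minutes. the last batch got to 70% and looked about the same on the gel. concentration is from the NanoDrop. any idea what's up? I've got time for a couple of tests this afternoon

My best bet is that more of this batch has the wrong 3′ end. T7 often adds an extra nucleotide or two, and the strongest band can be N+1, which won't charge and looks almost identical on a short gel. An early plateau fits an inactive fraction, but there are three other candidates:

- The tRNA may be misfolded or dimerized. Heat it at a few micromolar to 80 °C for 2 minutes without magnesium, add MgCl₂ to 10 mM at about 60 °C, and cool slowly.
- The NanoDrop may be overestimating it because of gel carryover. Check the spectrum, then desalt or reprecipitate and read again. One A260 unit is roughly 1.6 nmol.
- The synthetase may have weakened. Charging competes with deacylation, so poor enzyme can lower the plateau as well as the rate.

This afternoon, I'd do these two tests:

1. Charge the new batch as is, refolded, and with three times the enzyme, alongside the old batch if any remains. Include a no-tRNA blank and sample at 5, 10 and 20 minutes. Rescue by refolding points to folding, while rescue by extra enzyme points to the prep. If the old batch is also low, suspect the enzyme, ATP, valine specific activity or counting.
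2. Meanwhile, run equal nominal amounts of both batches on a long 10 to 12% urea gel, loading lightly to resolve single nucleotides. A higher band or doublet suggests extra nucleotides, while a fainter band suggests the concentration is off. Without old material, use another tRNA of known concentration to compare intensity.

If it's the ends, remake it and test the closely spaced bands separately. A template with 2′-O-methyl groups on the last two nucleotides at the template strand's 5′ end greatly reduces N+1.

If you need material today, 35% is often usable, provided uncharged tRNA doesn't interfere and you dose by the charged amount. Keep it cold at about pH 5.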